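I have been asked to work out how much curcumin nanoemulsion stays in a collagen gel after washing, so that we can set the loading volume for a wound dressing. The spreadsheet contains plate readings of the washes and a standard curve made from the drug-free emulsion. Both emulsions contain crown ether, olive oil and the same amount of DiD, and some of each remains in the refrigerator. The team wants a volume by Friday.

Ordinarily I would read the washes off the existing curve, but that assumes equal brightness. Curcumin dims DiD in shared droplets despite their spectral distance. I would underestimate washout, overestimate retention and recommend too little emulsion.

The size of the dimming is poorly established, so I will resuspend both stocks, read matching dilutions at one gain, and calculate (curcumin − blank)/(drug-free − blank). Then I will reread the washes against standards from the curcumin stock and subtract washout from the amount applied. Next time I will try DiR, which curcumin leaves nearly unchanged, and check it against its own matched control.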